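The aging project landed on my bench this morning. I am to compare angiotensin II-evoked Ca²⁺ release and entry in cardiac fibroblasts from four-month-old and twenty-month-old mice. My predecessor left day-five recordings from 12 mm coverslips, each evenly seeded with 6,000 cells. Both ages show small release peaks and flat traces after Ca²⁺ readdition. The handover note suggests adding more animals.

More animals will not help if even my young controls lack entry. Those coverslips have about 113 mm² of glass, so the cultures began near 50 cells/mm². Five days at that spacing favors a myofibroblast-like state with just this weak signaling. I cannot conclude anything about age yet.

What I need is a crowded patch, above about 300 cells/mm². After 24 hours of pre-plating, I'll harvest the cells and put 10,000 in a 10 µL bead, no more than 6 mm wide, on each dry coverslip. I'll keep it humid for one to two hours, then ease in 1 mL of medium. A full day before imaging, I'll swap serum for 0.01% bovine serum albumin. Small regions inside central cells will still give me single-cell traces.

Older cells might grow more slowly, so I'll match nuclear counts as well as days in culture. Since the target is only loosely established, my first preparation must show little α-smooth muscle actin and clear entry in young controls. Otherwise, I'll titrate density.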